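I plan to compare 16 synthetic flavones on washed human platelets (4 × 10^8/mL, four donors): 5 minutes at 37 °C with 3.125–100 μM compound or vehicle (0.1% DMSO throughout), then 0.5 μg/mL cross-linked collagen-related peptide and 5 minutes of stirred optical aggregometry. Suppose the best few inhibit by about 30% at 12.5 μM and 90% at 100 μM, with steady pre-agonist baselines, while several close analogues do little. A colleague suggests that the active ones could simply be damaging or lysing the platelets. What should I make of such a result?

The measured quantity is light passing through a platelet suspension. Intact single platelets scatter it, and transmission rises when they either clump or lyse. Destroying enough platelets to remove 90% of the response should therefore visibly clear the suspension before the agonist arrives. Released ADP could also provoke shape change or aggregation. Steady baselines argue strongly against substantial lysis, provided that they cover the incubation and start near the vehicle level, since re-zeroing could hide an immediate change.

Subtler injury could leave platelets scattering light but unable to respond. However, it would have to disable most of them within minutes, with little swelling or leakage, while close analogues did almost nothing. Partial inhibition at 12.5 μM, building over an eightfold range, also fits ordinary pharmacology better than the often abrupt threshold of detergent-like damage. Neither observation proves viability, but together with the baselines they make injury an unlikely main cause. DMSO is low and matched, so it cannot explain the differences.

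The compound itself can stay dissolved, enter membranes or precipitate. Flavones absorb mainly in the ultraviolet and violet, away from the red or near-infrared light commonly used for aggregometry. Enough precipitate to mask 90% of the response should produce obvious extra turbidity, and would hardly explain inhibition at 12.5 μM. Poor solubility or uptake could, however, contribute to an analogue's inactivity.

The result is best read as real, concentration-dependent, structure-dependent inhibition of aggregation induced by collagen-related peptide, with half-maximal effects at roughly 20–30 μM. The best compounds deserve follow-up, although their target and selectivity for the GPVI pathway remain unknown. Lactate dehydrogenase release at 100 μM, against vehicle and detergent controls, would answer the colleague cheaply and would most likely show little leakage.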